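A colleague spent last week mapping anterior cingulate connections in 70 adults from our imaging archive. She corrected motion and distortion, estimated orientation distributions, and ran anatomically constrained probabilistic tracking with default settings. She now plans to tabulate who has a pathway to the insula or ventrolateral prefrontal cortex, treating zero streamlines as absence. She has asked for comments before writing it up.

Zero does not establish absence here, because the large bundles running front to back through deep frontal white matter often overwhelm these lateral fibers. If her routes are scarce, she should bring everyone's distributions into register and measure how each voxel's amplitude in each direction varies across participants. Dividing native amplitudes by that standard deviation, only within the crossing, boosts faint orientations that people share. She should then repeat the same tracking and publish both tables. Validation is sparse, and absent for multi-tissue deconvolution, so recovered paths need checking against tracer anatomy.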